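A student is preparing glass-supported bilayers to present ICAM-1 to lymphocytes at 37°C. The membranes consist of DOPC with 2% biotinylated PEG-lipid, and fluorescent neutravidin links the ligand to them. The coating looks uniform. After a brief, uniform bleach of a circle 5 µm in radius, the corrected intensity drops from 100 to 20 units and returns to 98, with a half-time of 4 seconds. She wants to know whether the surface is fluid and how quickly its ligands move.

First decide which model describes the membrane. Within several degrees of a bilayer's melting range, binding neutravidin can apparently induce gel nanodomains that leave fluorescence uniform and recovery complete. Such surfaces need atomic force microscopy before and after coupling, along with a fluid diffusion reference. This bilayer, however, is DOPC, which melts near −17°C. More than fifty degrees above that, protein-induced gel is unlikely, and the ordinary analysis applies.

1. Relate brightness to concentration. After correction for background and imaging losses, intensity is proportional to the amount of unbleached protein in the circle. The pulse removes 100 − 20 = 80 units.

2. Work out how much can return. Bleached molecules on mobile anchors exchange with a large bright reservoir, while immobile ones stay put. The recovered share of the loss is therefore the mobile fraction: R = (final − postbleach)/(prebleach − postbleach) = 78/80, or about 0.98.

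3. Find the timescale. A molecule diffusing in a plane has a mean squared displacement of 4D multiplied by the elapsed time. Exchange across a circle of radius w thus has a characteristic time τ = w²/(4D).

4. Connect that time to the curve. Solving the diffusion equation for a uniformly bleached disc places half recovery at t ≈ 0.896τ. Substituting for τ gives D = 0.224w²/t. This assumes little movement during the pulse, which is why the bleach must be brief.

5. Insert the measurements. With w = 5 µm and t = 4 s, D = 0.224 × 25/4 = 1.4 µm²/s. Because the label is on neutravidin, this describes the anchored complex that carries the ligand.

She can report a fluid bilayer whose ligand anchors are essentially all mobile, diffusing at about 1.4 µm²/s, and proceed to her cell experiments without further phase characterization.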